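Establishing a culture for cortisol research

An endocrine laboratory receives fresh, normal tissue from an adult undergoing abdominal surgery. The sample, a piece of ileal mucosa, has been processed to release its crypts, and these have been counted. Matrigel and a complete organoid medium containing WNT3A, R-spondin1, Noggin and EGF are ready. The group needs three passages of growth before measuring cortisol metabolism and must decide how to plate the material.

The choice depends on how the cells make an organoid. Primary adult human adrenocortical cells have limited capacity to divide and assemble by gathering together, which gel probably obstructs. They belong in matrix-free suspension, since in domes they tend to grow adherently and be lost at passaging.

This sample consists of intestinal crypts, whose stem cells can each build an organoid within a matrix. Standard domes are therefore appropriate. Mix the crypts with cold Matrigel, dispense droplets onto a warm plate, let them set at 37°C and cover them with medium. Passage about weekly.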